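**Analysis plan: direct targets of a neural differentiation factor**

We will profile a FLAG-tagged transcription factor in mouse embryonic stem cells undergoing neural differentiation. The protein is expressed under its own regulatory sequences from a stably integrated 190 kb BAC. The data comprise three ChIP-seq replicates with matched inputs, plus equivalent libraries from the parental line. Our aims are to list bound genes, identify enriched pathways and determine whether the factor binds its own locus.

The usual pipeline accepts reproducible peaks that survive input and parental controls, but it can retain spurious calls throughout the region from which the BAC was cloned. Reads from added copies align to that region, probably magnifying weak background until it passes threshold. Parental cells lack those copies, and all tagged replicates share them. We will therefore exclude the region by default.

1. **Boundaries.** We will obtain the full clone coordinates in our assembly, using end sequences or elevated tagged-line input coverage if records are missing.
2. **Calling.** We will compare ChIP/input ratios between lines, since ratios should cancel copy number whereas subtraction does not.
3. **Diagnosis.** We will compare the region's peak count with counts in adjacent windows of equal length and with total peaks × clone length / mappable genome size.
4. **Exclusion.** Every call in the region will move to a separate table. Neither a small q-value nor replicate agreement will earn an exemption.
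5. **Motif discovery.** Only the remaining calls will be used.
6. **Reinstatement.** A call will return only with independent support, normally a strong motif close to a well-defined summit. We will scan random size-matched windows within the region and discount the motif if matches are common. Without such support, binding at the factor's own locus will be reported as unresolved.
7. **Verification.** We will check that excluded calls have fewer motifs than retained ones and that no excess remains between the clone's ends.
8. **Annotation.** Gene assignment and pathway tests will come last. We will publish the coordinates and every excluded or reinstated call.

This precaution rests on limited evidence from subtraction-based calling. Its presumed cause and the benefit of ratios remain unconfirmed, and it may sacrifice true motif-free sites. If the region's initial peak density and motif frequency are unremarkable, we will flag its calls instead.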